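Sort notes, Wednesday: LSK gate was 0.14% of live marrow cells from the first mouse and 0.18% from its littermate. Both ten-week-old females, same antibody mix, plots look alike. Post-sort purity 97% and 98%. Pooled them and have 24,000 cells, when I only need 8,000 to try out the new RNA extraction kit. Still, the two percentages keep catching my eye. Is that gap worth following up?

No, that gap isn't worth following up. Both 0.14% and 0.18% are ordinary LSK frequencies for young adult marrow, and littermates can easily differ that much, especially when a small shift in the Sca-1 or c-Kit boundary moves such a rare population. Matching plots and purities of 97% and 98% say the sorts were fine, and neither percentage affects a kit trial.

I have three times the cells I need, so I'll get on with the extraction:

1. I'll split the pool into three lots of 8,000 in low-bind tubes, giving me one test and two spares for a repeat or a comparison with the old kit.
2. If the cells are still in sort buffer, I'll spin at about 400 to 500 g for five minutes at 4 °C, marking the outer side of each tube and leaving a few microlitres behind, since the pellet will be invisible.
3. I'll lyse all three now, adding reducing agent if the kit calls for it, and put the spares at −80 °C. Lysate keeps much better than cells waiting on ice.
4. I'll follow the low-input protocol, include DNase treatment, and elute in the smallest recommended volume, usually 10 to 15 µL for a micro column. I'll skip carrier RNA if I want to measure yield, because it would inflate the reading.
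5. I should expect nanograms, too little for a meaningful NanoDrop reading. A Bioanalyzer Pico chip or high-sensitivity TapeStation will show integrity and rough yield, and a score of about 8 or above would be good. Failing that, RT-qPCR for Actb with a no-RT control will tell me whether the RNA is usable.

If recovery is poor, I'll suspect the spin before blaming the kit and sort straight into lysis buffer next time, keeping within the kit's limit on sample volume. For the notebook, both frequencies go down as normal variation.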